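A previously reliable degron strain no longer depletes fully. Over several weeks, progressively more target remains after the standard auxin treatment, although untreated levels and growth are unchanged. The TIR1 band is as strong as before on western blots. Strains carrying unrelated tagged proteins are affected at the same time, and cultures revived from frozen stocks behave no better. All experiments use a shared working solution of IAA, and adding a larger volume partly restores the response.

The shared IAA working solution has almost certainly lost potency. IAA breaks down in solution, especially with light and warmth, which explains the gradual decline across unrelated strains and the partial rescue by a larger volume. Normal TIR1 levels and the frozen stock results argue against a genetic change.

1. Make a fresh stock from powder, for example 500 mM in DMSO.
2. Split one culture and treat it with old solution, new solution or solvent alone, using your standard dose. Blot at 0, 30 and 60 minutes and at your usual endpoint. Full depletion with only the new solution confirms the cause.
3. If both perform poorly, try a new bottle of powder, particularly if yours has turned pink or brown. NAA is a more stable auxin that makes a useful cross-check. Should that fail too, check the medium, since a higher pH reduces uptake.
4. Store single-use aliquots in the dark at -20 °C, date them, and dilute on the day of use.

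Discard the old solution after the comparison, because topping up the dose gives an unknown concentration along with extra solvent and breakdown products. Tell everyone who used it, and repeat important experiments from those weeks, especially any that showed a weak or absent phenotype.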